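A mitochondrial biologist who sees a normal band for MT-CO2 would naturally assume that complex IV, the enzyme containing it, has been spared. But when mitochondrial ribosomes are defective, that subunit can persist while its partners and the enzyme's activity decline. Possibly a trickle of synthesis is enough to maintain it.

Someone screening drugs against liver flukes might just as naturally take a motionless worm for a dead one. Yet a viability stain can show it alive after days of paralysis. Both observers have seen one requirement met and credited the entire outcome.

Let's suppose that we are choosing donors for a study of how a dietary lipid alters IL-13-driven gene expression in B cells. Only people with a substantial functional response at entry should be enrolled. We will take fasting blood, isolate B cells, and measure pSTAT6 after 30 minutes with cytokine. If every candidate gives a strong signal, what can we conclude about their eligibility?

We too would have checked a single requirement, leaving the remaining ones free to fail unnoticed. Our phosphorylated STAT6 is the normal band or the still worm, and the unmeasured outcome is gene expression. We could say that signalling begins in everyone. If we declared everyone eligible, we might enrol people with hardly any response for the lipid to alter.

Analogy only raises that doubt, but there is a known mechanism behind it. A truncated IL-13Rα1 isoform, expressed unequally among people, activates STAT6 yet antagonises the normal receptor's later effects. How often it misleads is not well established.

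Eligibility should therefore rest on a later output. Incubate each candidate's B cells for about 24 hours with 20 ng/mL IL-13, beside an untreated culture. Measure the percentage of live B cells bearing CD23 in each, and subtract untreated from treated. Record pSTAT6 as a secondary variable, and rank and enrol on the CD23 difference.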